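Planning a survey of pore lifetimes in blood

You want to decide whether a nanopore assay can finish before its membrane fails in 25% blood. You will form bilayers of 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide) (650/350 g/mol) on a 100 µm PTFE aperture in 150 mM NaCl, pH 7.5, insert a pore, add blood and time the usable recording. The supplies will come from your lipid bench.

**Symptom to watch for:** The membrane leaks before any blood is added, making its lifetime a poor guide to the assay's prospects.

**Check first:** Look for hexadecane/silicone oil among the borrowed supplies. This hybrid leaks after that pretreatment even though pure DPhPC seals. It is unclear whether silicone itself or a shortage of hexadecane is at fault.

**Remedy:** Begin with a silicone-free film and chamber. Give the aperture one drop of 4% v/v hexadecane in pentane, and no other oil. After about two minutes, form the bilayer from the 1:1 w/w blend at 5 mg/mL in pentane. Look for less than 10 pA at 100 mV, with a capacitance that rules out an oil plug. Only then add the pore and blood and start timing.

**If a good seal fails later:** Even a properly prepared hybrid gives only up to about ten minutes in 25% blood. Failure around then is no reason to change the pretreatment. Fit the assay inside that window, and form each replacement membrane with the same 4% hexadecane.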